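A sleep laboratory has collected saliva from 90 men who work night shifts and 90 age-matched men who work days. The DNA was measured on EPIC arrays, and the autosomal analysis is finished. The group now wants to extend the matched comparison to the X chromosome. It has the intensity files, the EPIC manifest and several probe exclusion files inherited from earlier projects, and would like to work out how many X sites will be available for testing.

The answer follows from how a probe comes to be excluded. A variant near its 3′ end can disturb binding or extension. List makers find such probes by overlapping probe coordinates with a variant catalogue. A probe is therefore listed only if the catalogue used includes variants on its chromosome.

Let M be the manifest's probes, X its X-linked subset, and L the listed probes within M. The tempting estimate is

X losses = |X| × |L| / |M|.

This assumes that listing is equally likely on every chromosome, which nothing in the process guarantees. The Chen 2013 polymorphic list for the 450K is long, yet has no X or Y entries. The valid calculation is a direct count:

X losses = |L ∩ X|.

Compute this for each file separately, using unique probe IDs, because even companion lists can differ in coverage. Zero means that the X was not covered. In that case, choose a recent EPIC annotation with X entries and count again. A loss of 1–2% at allele frequencies above 1% is only a rough guide from the 450K, so report your own EPIC count and its reference version.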